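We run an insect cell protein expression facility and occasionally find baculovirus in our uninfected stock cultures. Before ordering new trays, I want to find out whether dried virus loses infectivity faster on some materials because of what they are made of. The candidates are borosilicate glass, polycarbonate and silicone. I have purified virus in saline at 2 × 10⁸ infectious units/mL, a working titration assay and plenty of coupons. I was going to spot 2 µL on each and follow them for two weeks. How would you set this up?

I would build the experiment around infectious units per square millimeter actually wetted. Equal spots will flatten on glass and stand up as beads on silicone. Virus packed into a smaller patch tends to remain detectable longer, potentially by severalfold, so you might blame silicone's composition for an effect of drop shape.

Start by measuring the area under a 2 µL saline drop on each cleaned material from photographs that include a ruler. Then calculate density as concentration × volume / wetted area. Your undiluted spot holds 4 × 10⁵ units. If it covered 10 mm² on glass and 2 mm² on silicone, the densities would be 4 × 10⁴ and 2 × 10⁵ units/mm², whatever the coupon size.

Next, bring all three to one density that starts several logs above detection. The best way is to make the same dose and volume cover the same marked area without shrinking back or overflowing. Silicone may refuse. In that case, dilute separately using concentration = target density × footprint / drop volume. In my example, you would use neat stock on glass and a fivefold dilution on silicone, and report the differing doses and drying times. Prepare a second series on every material at one tenth of the target.

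Hold temperature and humidity constant, and titrate from deposition until you detect nothing, even if that takes more than two weeks. Leaving out time zero, fit log titer against log time with room for curvature. Estimate when each curve reaches a shared detection limit, with confidence intervals.

Finally, plot log survival time against log density. Materials falling along one curve probably differ through density, whereas separation at equal density suggests something more, although drying speed could contribute.

Support for this comes from plain and coated glass, so your polymers are an extrapolation. Check on one material that doubling both dose and area leaves survival about the same.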